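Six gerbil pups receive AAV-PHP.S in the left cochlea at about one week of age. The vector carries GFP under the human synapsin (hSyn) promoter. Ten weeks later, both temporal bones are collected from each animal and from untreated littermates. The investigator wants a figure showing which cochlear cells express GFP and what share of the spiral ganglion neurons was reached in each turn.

Count the inner hair cells as well as the neurons. Although hSyn is a neuronal promoter, most inner hair cells can be labelled after this treatment. Thin mid-modiolar cryosections can hide this because they cross the hair cell row and catch only a few cells per turn.

Fix for one hour in 3.7% formaldehyde and decalcify for seven days in 0.12 M EDTA. **Cut 220 µm vibratome sections perpendicular to the modiolus**, keeping one per turn that shows a row of hair cells beside its neurons. Stain for GFP, parvalbumin (neurons) and calretinin (inner hair cells). Calretinin also marks some neurons, so check position too. Clear the sections and collect 30 µm confocal stacks.

Score a hair cell as positive when its GFP signal exceeds the mean of non-neural background plus two standard deviations. Report total and positive hair cells per 100 µm of row, and neurons per ganglion volume. Compare these densities with those of the untreated littermates, since injection can cost over half the neurons while leaving an impressive percentage labelled.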